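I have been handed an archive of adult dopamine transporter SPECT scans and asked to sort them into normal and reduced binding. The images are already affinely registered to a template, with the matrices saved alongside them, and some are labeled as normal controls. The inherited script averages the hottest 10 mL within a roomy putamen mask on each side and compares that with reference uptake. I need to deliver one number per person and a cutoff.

Does 10 mL cover the same share of everyone's putamen? Registration multiplies volumes by its determinant, DET, which varies inversely with head volume. Native striatal volume goes roughly as head volume^0.4, so registered striatal volume goes as DET^0.6. In small heads, the script therefore picks only the peak of an enlarged structure, and I could miss disease.

My sample has to grow by that same factor: **N = round((10,000 mm³ / voxel volume) × DET^0.6)**.

I will take the absolute determinant of each matrix's 3 × 3 block, after stripping out voxel scaling and making sure it runs from native to template space. If small heads get small values, I have it backward. The masks also need room to spare at the largest N.

Each person's number will be the lower side's mean over its N hottest voxels, divided by reference uptake, minus one. The cutoff must come from controls recalculated this way. Finally, I will plot their ratios against DET under both versions, expecting a flatter slope with some trend remaining.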